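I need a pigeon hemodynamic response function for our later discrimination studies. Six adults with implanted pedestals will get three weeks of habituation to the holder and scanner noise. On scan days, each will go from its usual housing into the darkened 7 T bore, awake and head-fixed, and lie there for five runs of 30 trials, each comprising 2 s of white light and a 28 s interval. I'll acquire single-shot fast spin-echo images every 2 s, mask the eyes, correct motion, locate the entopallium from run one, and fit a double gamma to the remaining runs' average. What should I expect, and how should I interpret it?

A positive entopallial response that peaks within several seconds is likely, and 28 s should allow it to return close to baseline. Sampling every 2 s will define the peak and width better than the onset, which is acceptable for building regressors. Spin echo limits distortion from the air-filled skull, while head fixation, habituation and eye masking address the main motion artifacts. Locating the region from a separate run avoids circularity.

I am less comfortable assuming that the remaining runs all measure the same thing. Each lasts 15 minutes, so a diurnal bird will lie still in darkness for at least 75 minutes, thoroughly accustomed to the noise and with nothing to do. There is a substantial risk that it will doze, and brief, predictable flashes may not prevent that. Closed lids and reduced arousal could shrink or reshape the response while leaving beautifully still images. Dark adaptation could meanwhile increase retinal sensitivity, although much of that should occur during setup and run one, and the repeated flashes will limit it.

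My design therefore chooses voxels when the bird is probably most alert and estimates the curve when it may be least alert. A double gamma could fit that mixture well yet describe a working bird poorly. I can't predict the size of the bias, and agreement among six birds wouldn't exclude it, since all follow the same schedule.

Before settling for excluding drowsy trials, I should ask what would remain if the birds slept through most of the session. I could be left with a handful of early trials, too few for a small BOLD signal, and even open eyes wouldn't guarantee attention. Since I want a curve for working birds, it makes more sense to make every light worth staying awake for.

I'll obtain approval to withhold water the night before, deliver a small sip at the beak with each light, and restore water afterward. The sips must be small enough to keep a bird interested for 150 trials. Drinking moves the jaw, but the pedestal holds the skull, so I'll measure displacement in the first rewarded run instead of assuming that rewards would spoil the images. I'll also record drinking, as lapses would warn of sleep or satiety when responses weaken.

I'll then fit the double gamma as planned and report it as the response to a rewarded light, whose visual and reward contributions remain mixed.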